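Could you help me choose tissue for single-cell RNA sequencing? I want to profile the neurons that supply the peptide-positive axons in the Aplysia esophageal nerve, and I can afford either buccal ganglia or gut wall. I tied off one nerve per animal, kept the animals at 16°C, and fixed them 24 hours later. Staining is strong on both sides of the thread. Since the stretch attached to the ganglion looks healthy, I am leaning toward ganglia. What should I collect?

Images like yours arise because severed axons keep their stored peptide for some time. At 24 hours, both sides can look normal wherever the cell bodies lie, so choosing ganglia now could spend your budget on the wrong cells.

First, repeat the operation and fix after 72 hours, leaving the opposite nerve untied. Do not settle for 48 hours, when changes are inconsistent. You are waiting for disconnected axons to fade, probably through degeneration. The rapid pileup suggested by transport rates may never show.

Next, image both nerves with identical settings and compare matching stretches. If the ganglion side has faded relative to the control, plan on gut wall. If the gut side has faded, plan on ganglia. If neither has, postpone the decision and try a longer survival, since three days is a thinly tested starting point that may not suit your peptide.

Finally, backfill toward the indicated tissue with biocytin and immunostain several preparations, because small neurons fill poorly. Collect the region containing double-labeled cells from fresh animals for sequencing.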